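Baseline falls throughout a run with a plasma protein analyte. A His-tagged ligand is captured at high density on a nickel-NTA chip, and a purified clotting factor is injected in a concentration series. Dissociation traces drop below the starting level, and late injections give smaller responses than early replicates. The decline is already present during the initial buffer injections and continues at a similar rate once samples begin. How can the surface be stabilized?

The ligand is most likely leaching off the nickel, so I'd capture it and then couple it covalently. Drift that starts before any sample and keeps the same rate points to weak His-tag retention rather than damage by the clotting factor.

1. Strip with 350 mM EDTA, wash, and load 0.5 mM NiCl2 for one minute.
2. Activate with EDC/NHS for about seven minutes, provided your chip has a carboxylated matrix.
3. Inject ligand in amine-free HEPES saline at pH 7.4. Use less than before, aiming for an analyte Rmax of 30 to 100 RU.
4. Block with 1 M ethanolamine at pH 8.5 for seven minutes, then remove the nickel with EDTA.
5. Run buffer cycles until the baseline settles, and repeat a middle concentration early and late to confirm stable activity.

You'll now need regeneration that spares the ligand. For calcium-dependent binding, try 5 to 10 mM EDTA.

If coupling harms activity, recapture fresh ligand each cycle at much lower density, which leaves free nickel sites for tags to rebind. Keep imidazole, reducing agents and EDTA above 50 µM out of that running buffer. Should it still leach, switch to a double His tag or biotinylated ligand on streptavidin.

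Blank subtraction can correct mild remaining drift, but it won't correct lost capacity, so rerun the series.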